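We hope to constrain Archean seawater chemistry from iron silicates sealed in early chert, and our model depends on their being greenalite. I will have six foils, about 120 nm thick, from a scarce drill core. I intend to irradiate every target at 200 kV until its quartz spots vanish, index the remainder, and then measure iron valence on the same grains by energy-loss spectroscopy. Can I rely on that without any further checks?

No, test it on your material, and move the valence work ahead of the exposure. Yes, a beam can turn quartz amorphous, and yes, double-diffraction spots go when the quartz spots do. That removes two things you could misindex in a first pattern. But greenalite's continued diffraction is a reported result that may rest on a single chert, and whether its superlattice and valence are preserved remains open.

1. Measure valence first or reserve untouched grains, since iron can change valence without changing the pattern. A focused probe may itself harm greenalite. One usable setup is 120 kV, a foil about 70 nm thick, and a probe defocused to 130 nm wide, delivering 7,800 electrons per Å² over 30 s.

2. Document whatever you need from the quartz, which will not recover.

3. Find an enclosed grain you can afford to lose. Its initial low-dose pattern must show quartz spots together with greenalite's 7.2 Å basal spacing and roughly 23 Å superlattice.

4. At 200 kV, log patterns against time with tilt and flux held constant. If quartz persists, repeat with modest increases in flux. Judge only greenalite's own reflections. This is the decisive step, as there is no standard dose to borrow.

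5. If both spacings remain when quartz has become a halo, take that dose as your guide and index the later patterns from your targets. Give up the exposure if reflections fade despite slight retilting, spacings change, new ones develop, or quartz will not clear. Use low-dose nanobeam diffraction on grains spanning the foil in that event.

6. Confirm greenalite with both spacings and energy-dispersive X-ray spectroscopy in foils about 70 nm thick. Use grains running from surface to surface, because overlapping quartz distorts the composition.

Thin two of your six foils to about 70 nm for valence and composition, and run the timed test on the least valuable of the other four.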